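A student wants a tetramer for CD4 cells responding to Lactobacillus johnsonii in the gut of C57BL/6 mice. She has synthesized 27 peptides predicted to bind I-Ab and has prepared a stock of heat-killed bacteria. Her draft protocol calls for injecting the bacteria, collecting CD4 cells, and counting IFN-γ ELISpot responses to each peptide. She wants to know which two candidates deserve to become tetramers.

**Question 1. Would a blank well in her protocol justify discarding a peptide?**

No. The response to a whole bacterium is probably divided among many epitopes, leaving too few cells of any one specificity to rise above background. Dominant epitopes may show up, but she could discard one that would make a working tetramer.

**Question 2. How should she run the screen?**

She should put peptides in the mice to expand the rare cells, and killed bacteria in the wells to test natural processing.

She first prioritizes abundant surface or secreted proteins, demoting cleaved signal peptides and candidates with strong alternative binding registers. Each group receives a pool of nine subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. Another group receives only adjuvant.

Twelve days later, she plates 500,000 purified CD4 cells from spleen and draining nodes with 300,000 irradiated naive splenocytes per well. Separate wells get three-peptide subpools (25 µg/mL per peptide), whole killed bacteria, medium, irrelevant peptide or ConA. She titrates the bacteria around 10⁸ to best separate immunized from control mice, and develops for IFN-γ at about 46 hours. Promising subpools go into fresh mice, ideally followed by single peptides, because bacterial recall cannot identify the active pool member.

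**Question 3. What counts as success?**

After subtraction of medium counts, both peptide and bacterial recall must exceed the matching adjuvant-only responses. Peptide recall alone, however strong, shows only immunogenicity.

She then makes two tetramers, expecting that one may fail, colonizes mice orally, and magnetically enriches binders from mesenteric nodes. She needs more CD44-high CD4 binders than in sham-treated animals and almost no CD8 staining. This check is essential because the screen only demonstrates presentation from cultured bacteria, and experience with it is limited to one bacterial species in this mouse strain.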